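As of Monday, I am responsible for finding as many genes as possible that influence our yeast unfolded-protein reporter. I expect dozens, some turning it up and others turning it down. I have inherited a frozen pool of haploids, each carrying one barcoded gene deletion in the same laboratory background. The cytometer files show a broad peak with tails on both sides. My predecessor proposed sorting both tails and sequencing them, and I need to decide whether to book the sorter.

Many genes acting in both directions makes me pause. In a cross between diverged strains, neighboring alleles can be inherited as a unit and offset one another. There I would add two unselected rounds of mating and meiosis before spending anything on repeat sorts. I would also verify the benefit against first-generation spores, because it has varied between labs.

This pool, though, has one deletion per cell on a shared background. Even if adjacent genes act oppositely, their deletions sit in different cells and are counted separately. There is nothing for recombination to pull apart, and mating would only create double mutants that muddy the barcodes' meaning.

I will book the sorter. I will grow the pool with plenty of cells per strain, correct fluorescence for size, and collect the upper and lower 5%, plus an unsorted reference. Then I will count barcodes, normalize for read depth, and rank deletions by their log ratio between tails. Hits that recur in an independent culture will be rebuilt and measured individually.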